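When silencing a gene in fly neurons activates the energy sensor AMPK, it is easy to conclude that the gene restrains it. However, silencing hairpins with no target can do likewise, possibly by occupying the silencing machinery. A control without the tool cannot separate its side effects from its intended action.

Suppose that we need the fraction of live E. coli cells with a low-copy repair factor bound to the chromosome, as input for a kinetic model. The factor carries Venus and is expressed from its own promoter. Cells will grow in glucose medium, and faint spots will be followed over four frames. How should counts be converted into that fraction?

Venus is the tool here, and untagged cells correspond to hairpin-free flies. Subtracting only their score risks overstating occupancy. Free Venus can appear as fixed, fork-like spots in roughly 30% of cells when untagged cells score below 1%. This is not found everywhere, so measure it locally.

Express Venus alone from the factor's transcription and translation signals. Call its spot-bearing fraction b, and the fusion's f. If specific and background spots arise independently, estimate (f − b)/(1 − b). Hypothetical values of 0.44 and 0.30 give 0.20, less than half the raw score. Test whether this excess needs replication using non-replicating cells, and report it with a detection limit set by replisome subunits of known stoichiometry.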